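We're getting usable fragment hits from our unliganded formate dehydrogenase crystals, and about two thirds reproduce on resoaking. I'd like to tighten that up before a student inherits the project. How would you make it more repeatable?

I'd standardise the soak first, since variable compound delivery is the likeliest cause. Two thirds is a respectable start. Use fresh stock aliquots, check for precipitate, and fix the concentration, DMSO, temperature and time. Try 50 mM, 10% DMSO and two hours if your crystals tolerate it. Include fragment in the cryoprotectant so that it doesn't wash out.

Next comes crystal variation, which seeding and choosing similar sizes and ages will reduce. Borderline hits also come and go with data quality, so set a resolution threshold and consistent hit criteria.

To separate these, soak three unreliable hits in triplicate from both old and fresh stocks. Differences between stocks implicate the compound, while scatter among replicates suggests crystals or handling. Have the student repeat this from your written protocol, and include a dependable hit in every batch.

If unreliable hits cluster around the empty NAD site, check solvent-only crystals for similar density, since mobile loops can mimic binding. If it's there, try cocrystallising with NAD, unless you need that pocket.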